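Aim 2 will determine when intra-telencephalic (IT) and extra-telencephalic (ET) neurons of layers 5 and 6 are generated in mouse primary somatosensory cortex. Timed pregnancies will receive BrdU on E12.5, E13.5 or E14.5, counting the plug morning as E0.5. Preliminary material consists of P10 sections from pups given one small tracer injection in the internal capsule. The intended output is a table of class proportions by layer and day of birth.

**Classification.** IT identity will require retrograde labeling from the corpus callosum. Absence of capsule tracer will not qualify, because small injections favor E13.5 neurons and leave the non-callosal E12.5 cohort unmarked. Counting that cohort as IT could falsely place IT production before ET production.

**Labeling.** We will saturate the tract at P5, while transient IT axons persist. Two sites will each receive about 460 nl of 0.5% fluorescent cholera toxin B, at coordinates verified in pilots. A subset of pups will also receive a second color subcortically, which should scarcely overlap.

**Exclusions.** Underfilling inflates ET estimates. Accepted brains must show tracer in most upper-layer and layer 5A neurons and roughly a third of those in layers 5B and 6.

**Outcome.** In the contralateral cortex at P10, the IT fraction will equal callosally labeled BrdU-positive neurons divided by all BrdU-positive excitatory neurons, per layer and birth date.

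**Interpretation.** Negative cells will be only presumptive ET, since deep-layer labeling may be incomplete. Cells lacking both colors will be tabulated separately and tested for TLE4.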